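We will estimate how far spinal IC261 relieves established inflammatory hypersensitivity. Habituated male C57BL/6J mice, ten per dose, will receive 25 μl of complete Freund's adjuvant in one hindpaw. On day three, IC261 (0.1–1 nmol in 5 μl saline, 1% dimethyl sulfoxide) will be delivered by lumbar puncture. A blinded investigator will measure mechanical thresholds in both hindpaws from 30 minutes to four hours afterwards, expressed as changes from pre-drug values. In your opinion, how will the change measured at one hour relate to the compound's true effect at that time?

Complete Freund's adjuvant produces mechanical hypersensitivity that develops within about a day and persists for a week or more. By day three, thresholds are near a plateau, so each mouse's pre-drug value is a reasonable estimate of where it would have been an hour later without treatment. Lumbar puncture delivers the compound directly to the fluid around the relevant spinal segments.

With no vehicle group described, the question is whether anything besides IC261 could move thresholds appreciably in that hour. Spontaneous recovery takes days and will contribute almost nothing. Any analgesia from brief restraint or light anaesthesia should have largely faded within roughly half an hour, especially in habituated mice. The injection contains only 0.05 μl of dimethyl sulfoxide, which is further diluted in cerebrospinal fluid and is unlikely to affect sensitivity. A few spaced rounds of testing should also cause little drift compared with the large fall in threshold produced by inflammation, and blinding limits scoring bias between doses.

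The mean change at one hour should therefore be a good approximation of the compound's true effect at that time, within the sampling error of ten mice per dose. A vehicle group would document this and help with interpreting a very small response, but is unlikely to shift the estimate much. Report the change in the inflamed paw with a confidence interval for each dose, alongside the opposite paw to show whether normal sensitivity also changes.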